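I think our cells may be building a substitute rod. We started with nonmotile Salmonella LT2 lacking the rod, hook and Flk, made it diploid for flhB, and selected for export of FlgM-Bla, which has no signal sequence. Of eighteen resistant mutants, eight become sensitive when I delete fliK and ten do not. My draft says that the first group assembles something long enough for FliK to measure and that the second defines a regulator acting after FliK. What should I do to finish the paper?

Submitted now, the paper could claim both a structure and a regulator that do not exist.

Your ten FliK-independent mutants may never have switched. Covering flhB enriches secY prl alleles, which export signal-less proteins through Sec and can approach half of a collection. Introduce a fliP deletion into all eighteen. Wherever resistance survives, inspect secY and rule out a deletion linking FlgA's signal peptide to the reporter. If a strain needs FliP but not FliK, check for loss of FlhB's cleaved domain.

Your other eight probably have partly impaired pores, which allow FliK to act with no structure present. Sequence fliQ, then fliP and fliR. Reintroduce flk, which should shut late export off. Assay FlgE-Bla and FliK-Bla by ampicillin MIC in rodless derivatives, expecting reductions in most pore mutants but not necessarily all. If an allele repeats and proves recessive, complement it and select afresh.

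Present slow FliK passage as an untested explanation, and report your own class frequencies, since the expected split is only approximate.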